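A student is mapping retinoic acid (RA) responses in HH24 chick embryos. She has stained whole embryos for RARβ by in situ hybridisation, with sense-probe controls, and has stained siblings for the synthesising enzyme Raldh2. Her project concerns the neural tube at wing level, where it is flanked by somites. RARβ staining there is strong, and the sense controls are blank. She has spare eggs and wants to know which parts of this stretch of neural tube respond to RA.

**1. Is RARβ a suitable readout for her map?**

Yes. RARβ misleads in the late chick tailbud, where it stains weakly at about HH24/25 even though the tissue makes RA and responds to it. Crabp2 reveals the activity there, possibly because it has DR1/DR2 response elements rather than DR5, although that explanation is unproven. Her embryos are the same age, but she is scoring neural tube flanked by somites, where RARβ is a useful reporter. She should go ahead with the stains she has.

**2. How should she turn those stains into a map?**

First, she should confirm each embryo's stage and choose the same range of somites in each, using the wing buds as landmarks. Next, she should cut transverse sections of equal thickness through that range and photograph them with fixed settings. Taking the sense controls as background, she should score dorsal, intermediate and ventral neural tube as unstained, weak or strong, comparing intensities only among specimens developed together. She should then align the sections with those from the Raldh2 siblings to locate nearby sources. Finally, she should draw the domains that recur across embryos, counting each embryo once however many sections it supplied. She does not need a second target probe.

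**3. What can she conclude?**

She can report the stained domains as a qualitative map of RA response in wing-level neural tube. She cannot convert colour into RA concentration, because staining also depends on probe penetration, development time and the gene's own regulation. Her conclusions should stay within the region she scored. If she wants direct evidence of RA dependence, she can place RAR and RXR antagonist beads beside this region in her spare eggs, give siblings vehicle beads, and develop the stains together. Staining should weaken near the antagonist.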